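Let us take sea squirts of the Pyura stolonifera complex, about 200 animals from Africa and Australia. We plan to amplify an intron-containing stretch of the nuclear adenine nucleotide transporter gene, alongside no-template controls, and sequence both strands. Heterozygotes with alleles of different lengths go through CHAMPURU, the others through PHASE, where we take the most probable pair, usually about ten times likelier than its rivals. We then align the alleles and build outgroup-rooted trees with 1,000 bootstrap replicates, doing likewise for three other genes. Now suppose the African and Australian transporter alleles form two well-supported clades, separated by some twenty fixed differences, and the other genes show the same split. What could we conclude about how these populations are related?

I first want to know how much time twenty fixed differences represent. If the fragment is roughly 400 to 600 bases long, they amount to about 3 to 5% divergence. At a very rough 0.5 to 2% divergence per million years, that suggests one to ten million years. Could the sites be saturated? At this distance, repeat substitutions would hide only about one change beyond the twenty, and would make me underestimate the separation. A distant outgroup might align poorly in the intron, but the other genes provide a check on the root.

Next I wonder about phasing. Odds of ten to one mean that roughly one ambiguous animal in ten, perhaps more, could receive the wrong allele pair. Yet phasing only rearranges bases at sites where an animal is heterozygous. At a fixed difference, every animal is homozygous, so there is nothing to rearrange. Errors could shuffle the tips within each clade, but cannot create the twenty differences between them.

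Could the primers be amplifying different gene copies on the two continents, or missing shared alleles? Blanks would not reveal that, and it is conceivable for one gene. It would have to happen along the same geographical line in three more genes, which I find very unlikely. Meanwhile, about 400 sampled allele copies, if evenly divided, give me a good chance of seeing a foreign allele present at just 1 to 2% in either region.

I would conclude that the sampled African and Australian populations are distinct, reciprocally monophyletic lineages, long separated and with little or no recent gene flow. Nuclear alleles generally need several times the effective population size in generations to sort so completely, so neither population looks like a recent introduction from the other. This strongly supports treating them as separate species, although the trees do not directly test interbreeding, and dating the split would need a calibrated rate.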